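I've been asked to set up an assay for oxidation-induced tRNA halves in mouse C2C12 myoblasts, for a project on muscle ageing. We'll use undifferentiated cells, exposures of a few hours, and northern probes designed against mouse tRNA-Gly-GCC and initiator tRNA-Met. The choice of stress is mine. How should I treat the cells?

Probe mismatch is the obvious concern in a new species, but ours are designed for mouse. What gives me pause is choosing among chemicals that share a heading as though they were interchangeable. If an outcome involves two steps, different members of the group may affect different steps, sometimes for reasons unrelated to the heading.

Human U2OS cells show how this could go wrong. Arsenite unleashes RNases from their inhibitor RNH1, yet its cleavage resists the antioxidant N-acetylcysteine (NAC). Peroxide instead inhibits RTCB, the ligase that probably repairs the cuts, and gives hardly any halves. With the first I might credit oxidation wrongly, and with the second I might rule it out wrongly. For myoblasts this is only a suspicion, especially as laboratories don't all agree.

My starting point will be the U2OS condition, 100 µM menadione for two hours, which accomplishes both steps and is cancelled by NAC. I'll vary dose and time around it, adding a probe for precursor tRNA-Tyr fragments to report RTCB inhibition. Fragments without halves would suggest that the RNases are still held, while weak halves without fragments would suggest a working ligase. At a dose giving both, I'll compare vehicle, 5 mM NAC, menadione and the combination. NAC can react with menadione, so I'll adopt the condition only if a non-thiol antioxidant also suppresses the halves.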